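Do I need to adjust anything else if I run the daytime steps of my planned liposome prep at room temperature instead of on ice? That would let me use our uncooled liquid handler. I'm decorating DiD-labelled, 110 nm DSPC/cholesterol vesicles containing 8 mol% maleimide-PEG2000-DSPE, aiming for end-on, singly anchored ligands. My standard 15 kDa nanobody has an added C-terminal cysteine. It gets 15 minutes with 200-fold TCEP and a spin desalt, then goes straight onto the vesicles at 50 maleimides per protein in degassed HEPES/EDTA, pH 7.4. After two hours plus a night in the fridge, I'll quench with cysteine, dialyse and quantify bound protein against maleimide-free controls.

The vesicles should tolerate the warmer bench, since DSPC/cholesterol remains ordered at room temperature and DiD stays in the bilayer. Maleimide hydrolysis will speed up, but two hours at pH 7.4 should leave ample reagent from a fiftyfold excess, even with about half facing inward. Reaction with lysines also accelerates, though thiols remain strongly favoured at this pH.

What else was the ice doing? A standard nanobody has a buried framework disulfide as well as your added cysteine. A brief, cold TCEP treatment is selective because the terminal cysteine is exposed while the internal bond is shielded by the fold. Warming increases both transient opening of that fold and the rate of reduction. With 200-fold TCEP, there is a real risk that some molecules will emerge with three free thiols instead of one, depending on this nanobody's stability.

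Would the disulfide simply re-form after desalting? That is doubtful in degassed buffer with EDTA, especially when the protein goes straight onto the vesicles. Once tethered to a surface bearing 8 mol% maleimide lipid, it faces a high local concentration of groups able to trap either internal cysteine. The result could be multiply anchored or misfolded ligand, which a night in the fridge would not undo.

Would your measurement reveal it? Maleimide-free controls account for adsorption, but a nanobody attached at three points counts as bound protein just as an end-on one does. The yield could look excellent while the intended geometry was lost.

Does everything then need to stay cold? Maleimides do not attack an intact disulfide, so the vulnerable period is the exposure to concentrated TCEP. Desalting removes most of it, and excess maleimide should consume the small carryover. Keeping that short stage cold costs much less than validating a warm version.

Do the fifteen-minute reduction on ice and the spin desalt cold, off the handler, then run the coupling and remaining daytime steps at room temperature.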